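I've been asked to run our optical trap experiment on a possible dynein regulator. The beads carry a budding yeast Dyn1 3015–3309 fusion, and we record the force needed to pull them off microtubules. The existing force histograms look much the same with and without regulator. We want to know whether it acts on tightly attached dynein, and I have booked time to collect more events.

More pulls would only sample the wrong state. These boundaries give weak 89:82 stalk behavior, which can obscure partner binding. Starting four residues later, at 3019, gives 85:82, but full strength also requires cross-linking.

I'll put 3019–3309 with K3077C/A3250C on seryl-tRNA synthetase, form the disulfide and keep my trapping buffer non-reducing. Before adding regulator, I'll look for detachment around 2–3 pN. Grafting 3097–3220 directly onto the synthetase's coiled coil also gives strong binding, but its roughly ninefold affinity gain doesn't predict force, so I'd measure that myself.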